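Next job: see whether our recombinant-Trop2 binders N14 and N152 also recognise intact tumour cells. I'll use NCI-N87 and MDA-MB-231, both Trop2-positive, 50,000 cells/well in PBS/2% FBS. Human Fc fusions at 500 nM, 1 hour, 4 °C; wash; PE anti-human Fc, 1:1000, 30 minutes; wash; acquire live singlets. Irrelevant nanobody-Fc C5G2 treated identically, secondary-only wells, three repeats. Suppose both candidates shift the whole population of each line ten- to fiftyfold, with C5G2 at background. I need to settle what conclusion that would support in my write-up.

My first question is whether the shift could come from something other than the nanobody domains. Fc-mediated uptake or sticking of the secondary would have to produce at least a tenfold signal, yet C5G2 carries the same Fc, receives the same secondary and stays at background. These epithelial tumour lines are also unlikely to carry much Fc receptor. With live singlets stained at 4 °C and the whole population moving, I can set aside dead cells and endocytosis too.

Next I wonder about 500 nM, which is a generous concentration for a bivalent reagent. Avidity could make a modest binder look strong, so I cannot infer affinity or rank N14 against N152 from these shifts. It would still be real cell binding, though, which is what I set out to test.

Could the candidates be binding something other than Trop2? C5G2 cannot control for stickiness or cross-reactivity peculiar to their own binding loops, and both lines are Trop2-positive. But two binders already known to recognise recombinant Trop2 would each need a substantial off-target interaction on both lines to explain away the result. That is much less likely than their recognising the same protein on cells, so it only limits how firmly I word the specificity claim.

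I would conclude that both candidates recognise intact tumour cells, and write: “N14 and N152, as human Fc fusions at 500 nM, bound live NCI-N87 and MDA-MB-231 cells, giving ten- to fiftyfold whole-population shifts while the matched irrelevant control remained at background. Together with their binding to recombinant Trop2, this is consistent with recognition of native cell-surface Trop2.” I would need loss of staining on Trop2-knockout cells to claim that binding is Trop2-dependent, and a titration to report apparent affinity, but the cell-binding conclusion stands without either.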